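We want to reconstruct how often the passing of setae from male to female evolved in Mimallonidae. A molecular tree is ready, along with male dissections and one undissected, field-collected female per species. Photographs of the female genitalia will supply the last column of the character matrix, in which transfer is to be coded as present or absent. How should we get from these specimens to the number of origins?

Code from photographs taken before extension, brushing or flushing. The reason follows from each specimen's history. Mating apparently deposits setae in pouches, some may fall out afterward, and extension can remove most of the remainder:

Final contents = setae received − earlier losses − preparation losses.

Imaging retracted terminalia minimizes the last term, which could otherwise create false absences and distort the count of origins. Its typical size is unknown, so extend slowly, keep what emerges, rephotograph and compare the setae with both sexes' own. Code male matches as probable transfer. Code empty females as unknown, since the other terms remain unmeasured.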